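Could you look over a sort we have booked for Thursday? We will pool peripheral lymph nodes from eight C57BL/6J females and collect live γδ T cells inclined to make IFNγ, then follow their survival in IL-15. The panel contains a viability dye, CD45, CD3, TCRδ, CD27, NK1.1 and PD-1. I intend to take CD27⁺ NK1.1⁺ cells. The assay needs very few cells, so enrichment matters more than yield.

Collect the CD27⁺ NK1.1⁺ population as you intended. What decides whether that gate is appropriate is the mouse strain. In FVB/n lung and lymph nodes, NK1.1 is higher on CD27⁻, IL-17-biased cells, so there you would use CD27 without requiring NK1.1. Your females are C57BL/6J, in which both markers favor the IFNγ-biased subset, and the conventional gate applies.

For Thursday, work in this order.

1. Dissociate and pool the nodes, filter the suspension, and keep it cold. Block Fc receptors before adding your panel.
2. Prepare single-stain compensation controls, along with fluorescence-minus-one tubes for CD27 and NK1.1.
3. Select lymphocytes by scatter, remove doublets and dead cells, and take CD45⁺ CD3⁺ TCRδ⁺ events. Doing this first keeps NK cells and αβ NKT cells out of the final gate.
4. Place the CD27 and NK1.1 boundaries using the control tubes, and sort the double-positive cells into cold medium containing serum.
5. Collect CD27⁻ γδ cells in a second tube as an IL-17-biased reference.
6. Rerun a small portion to check purity. It should fall back inside your gate and contain few CD3-bright, PD-1-high events, which would suggest Vγ6⁺ cells.
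7. If you can spare cells, incubate some from each tube with PMA, ionomycin and brefeldin A for three hours, and stain intracellularly for IFNγ and IL-17A. This is the routine confirmation for a sort based on surface markers.
8. Plate the remaining double-positive cells at equal density with and without IL-15.

Expect a small harvest, since you are taking part of an already rare population. Some cells capable of making IFNγ will remain outside the gate, which is acceptable given your priorities. Describe the sorted population as enriched for IFNγ-biased cells when you report its survival.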